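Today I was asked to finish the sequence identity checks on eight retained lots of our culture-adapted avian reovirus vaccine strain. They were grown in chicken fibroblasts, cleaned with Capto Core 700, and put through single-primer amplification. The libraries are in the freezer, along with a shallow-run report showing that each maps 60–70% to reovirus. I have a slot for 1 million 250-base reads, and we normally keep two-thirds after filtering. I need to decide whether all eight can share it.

I would worry if I were using a vaccine strain to predict the yield of field isolates. After resin and amplification alone, those are commonly just 1–5% viral, and they need chicken rRNA removed before reverse transcription. But the vaccine lots are my actual samples, and the viral fraction has been measured in every library I will load. Host RNA is plainly not swamping them, so I see no reason to remake anything.

Taking the lowest fraction and a 200× target, I need 200 × 23,500 / (250 × 2/3 × 0.60) raw reads, which is 47,000 per lot. Eight lots come to 376,000, leaving plenty of the million to absorb uneven pooling.

I'll requantify the libraries, mix them equally, and use the slot. Afterward I'll drop the chicken reads, assemble de novo, and confirm ten segments totaling about 23.5 kb. I'll check that each segment has around 30× or more before comparing the lots with the reference sequence.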